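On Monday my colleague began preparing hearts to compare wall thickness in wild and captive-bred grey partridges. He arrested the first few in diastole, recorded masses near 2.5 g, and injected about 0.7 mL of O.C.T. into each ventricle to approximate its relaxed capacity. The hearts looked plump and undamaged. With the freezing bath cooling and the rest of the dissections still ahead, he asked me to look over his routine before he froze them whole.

The volume needs correcting before anything enters the bath. He has injected about three times the working amount, and the healthy appearance of the hearts says little about how they will freeze. The right ventricular wall can give way at that stage even with a single stroke volume behind it. Expansion of the watery medium against a wall that has lost its flexibility is the probable cause, although this is unproven.

He should calculate 0.175 × M^1.05, which predicts stroke volume in millilitres from heart mass in grams, and leave half of that in each ventricle. For 2.5 g, the prediction is about 0.46 mL and the fill is about 0.23 mL. The surplus should be withdrawn now, and later hearts should receive the smaller amount from the start. The chambers need only remain clearly outlined.

The hearts already injected would make useful practice specimens, along with a few fresh spares, because the half fraction is an approximate guide that needs checking in partridges and in his bath. After freezing and cutting them, he should search for breaks in the right free wall and medium outside the cavity. Breaks mean lowering the fraction. A flattened cavity means checking for leakage before increasing it. Wild and captive birds must then receive the same fraction.

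For the comparison itself, he should orient every heart along its long axis before freezing, so that tilted cuts do not add apparent thickness. Transverse cuts should follow at 500 micrometre intervals, with calibrated photographs taken directly on the holder. The sections to use are the last consecutive pair that still display the muscular right atrioventricular valve on the way to the apex. After discarding torn hearts, he should average ten positions along each free wall in both sections. Dividing by 2 × √(A/π), for total section area A, adjusts for heart size.

His report should describe the outcome as a standardized measure for comparing the populations, which may depart from end-diastolic thickness in a live partridge.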